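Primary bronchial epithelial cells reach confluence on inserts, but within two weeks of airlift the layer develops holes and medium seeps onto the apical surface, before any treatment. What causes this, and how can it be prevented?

Most often, the basal cells have been expanded too far, so they can cover the insert but can't sustain a differentiating epithelium. I'd restart with passage 1 to 3 cells on collagen-coated inserts and airlift only once the barrier is tight. These are the causes I'd consider, in order.

- Exhausted cells look large and flat, and the layer thins before tearing. Harvest flasks at 70 to 80% confluence, trypsinise briefly and consider a richer expansion medium such as PneumaCult-Ex Plus.

- Premature airlift tends to cause leaks within days. Seed about 100,000 to 200,000 cells/cm² on 0.4 µm membranes, and wait a day or two beyond confluence, checking the rim. Blank-corrected TEER should be rising, typically into the hundreds of Ω·cm², though this depends on the medium.

- Poor attachment gives holes with rolled or lifting edges. Coat with fresh collagen IV or I, and try another insert lot if it persists.

- Medium problems usually affect every donor at once. Use fresh differentiation medium, protect retinoic acid from light and feed every two days, including over weekends if it yellows. Excess EGF or too little retinoic acid encourages a squamous layer.

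- Drying favours outer wells, while pipette damage appears where the tip goes. Fill spare wells with PBS, keep the incubator humidified and remove apical liquid gently by hand. Use only about 0.5 mL beneath a 6.5 mm insert so that pressure doesn't push medium upwards.

The quickest test is to run your current cells beside an early-passage donor known to differentiate, using the same coating and medium, and airlift each on two dates. If only yours fail, replace them. If waiting helps, it was timing. If everything fails, change the medium and coating, and test for mycoplasma.

A little seepage in the first few days is normal, so just remove it daily. Small holes sometimes close after two or three days submerged again, but enlarging ones in week two rarely recover well enough for experiments.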